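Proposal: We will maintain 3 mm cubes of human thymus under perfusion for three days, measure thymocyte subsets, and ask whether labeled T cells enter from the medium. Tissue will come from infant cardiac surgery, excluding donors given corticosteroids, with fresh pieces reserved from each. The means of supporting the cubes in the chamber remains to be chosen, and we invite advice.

Review: Steroid treatment depleting the thymocytes beforehand would be the usual objection, but the exclusion covers it.

My concern is that this organ consists largely of unattached cells packed into a meshwork. Under sustained flow, such a structure may empty while still looking whole. Tonsil pieces held in the conventional collagen sponges lose immune cells, probably for want of anchorage, and become less viable. I suspect that thymocytes would escape too. If some subsets left faster than others, the shift could be reported as maturation or selection.

For tonsil, embedding in 0.5% agarose improves both retention and survival. Nor does it exclude incoming cells as pore size would imply: CAR T cells infiltrate sparsely and deplete B cells within about two days. That makes it the first candidate here, although its benefit in thymus needs testing.

Please add a pilot comparing sponges with four cubes set in 300 µL of 0.5% agarose at 40 °C. Give both 10 mL of medium, with 3 mL strokes at 1 mL/min. On day three, count and phenotype cells in tissue and medium, normalize viability to fresh pieces, and look for labeled cells in sections, since cytometry includes those stuck to the surface. Adopt agarose if it retains more live thymocytes while admitting the added cells.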